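A pain researcher might assume that a drug works equally well given asleep or awake. But chemically activating spinal support cells makes male rats touch-sensitive after awake dosing, and can fail after anesthetized dosing, probably because touch and movement must accompany it. Quiet conditions can remove an effect's necessary partner.

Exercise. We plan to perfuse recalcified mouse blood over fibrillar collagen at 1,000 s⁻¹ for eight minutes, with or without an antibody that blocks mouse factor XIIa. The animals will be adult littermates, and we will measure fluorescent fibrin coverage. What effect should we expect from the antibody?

Solution. The surface offers only one of an injury's signals, and anything that depends on a second will be undervalued. Bare collagen corresponds to the sleeping rat, and tissue factor (TF) to the missing touch. Suspect scant fibrin, and hence a misleadingly small antibody effect.

In human blood, factor XIIa blockade can remove more fibrin when immobilised TF is present. Reports are mixed, so this needs checking in mice. Add a downstream collagen spot overlaid with TF, starting near 500 pM, as your primary surface. Because TF drives clotting by itself, titrate it until untreated blood forms fibrin mainly between four and eight minutes. Include factor XII-deficient blood as a reference, and compare vehicle-minus-antibody coverage between the two surfaces.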